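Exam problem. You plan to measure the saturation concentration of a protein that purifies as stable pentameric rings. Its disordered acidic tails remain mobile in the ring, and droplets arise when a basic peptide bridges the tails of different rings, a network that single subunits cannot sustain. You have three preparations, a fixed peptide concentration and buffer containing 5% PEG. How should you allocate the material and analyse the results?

Model answer. A stable oligomer entering a crowding assay can give a false negative. Where assembly ties up flexible regions, the oligomers probably clump whole, as bacterial ESCRT-III barrels do, and the subunits must be freed before they will condense.

Here, however, the tails are available, and joining five of them is what makes the network possible. Oligomerization drives condensation, so the rings as purified are the right material, and none needs reserving for disassembly trials.

Use each preparation for its own protein dilution series, holding peptide, salt, PEG and incubation time constant. Locate the onset of turbidity, confirming droplets by microscopy as usual. Estimate one threshold per preparation, and report the mean and spread of the three, stating whether concentrations refer to rings or subunits.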